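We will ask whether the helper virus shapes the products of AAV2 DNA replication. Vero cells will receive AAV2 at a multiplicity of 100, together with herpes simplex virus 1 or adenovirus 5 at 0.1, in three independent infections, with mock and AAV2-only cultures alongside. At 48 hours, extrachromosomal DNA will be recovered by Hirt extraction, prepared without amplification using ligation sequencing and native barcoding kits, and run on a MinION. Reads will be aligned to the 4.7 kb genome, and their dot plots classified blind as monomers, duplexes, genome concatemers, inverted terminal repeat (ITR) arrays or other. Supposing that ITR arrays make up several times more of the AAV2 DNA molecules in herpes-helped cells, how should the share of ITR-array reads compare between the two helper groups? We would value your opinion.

I'll follow an ITR array from cell to read. Hirt extraction keeps small extrachromosomal DNA and loses some very long or protein-bound molecules. Ligation then favours accessible duplex ends, leaving behind circles and some hairpin-capped or single-stranded forms, while the pore favours shorter fragments. These steps alter the absolute share of arrays. To erase a severalfold difference, though, they would have to recover arrays severalfold worse, relative to other AAV2 DNA, with herpes than with adenovirus. Both groups yield broadly the same kinds of Rep-generated ends, so I expect only a modest distortion.

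Could the method manufacture arrays? There is no amplification, so polymerase template switching has little opportunity. Ligation chimeras and unsplit consecutive reads do occur, but usually in no more than a few percent of reads, and they join whole fragments, often with an adapter or barcode between them. Building an array would take repeated joining of ITR-only pieces. Reading through a hairpin gives a single fold-back, which should look like a duplex. Neither process plausibly swamps the difference, and the AAV2-only cultures give a useful check on arrays arising from input DNA and handling.

Finally, ITR palindromes can basecall and align poorly, but that affects both groups, and a repeated pattern in a dot plot tolerates many errors.

I therefore expect ITR-array reads to make up a clearly higher share of AAV2 reads with herpes simplex virus 1 than with adenovirus 5, by roughly severalfold, although the ratio need not match the molecular one exactly.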